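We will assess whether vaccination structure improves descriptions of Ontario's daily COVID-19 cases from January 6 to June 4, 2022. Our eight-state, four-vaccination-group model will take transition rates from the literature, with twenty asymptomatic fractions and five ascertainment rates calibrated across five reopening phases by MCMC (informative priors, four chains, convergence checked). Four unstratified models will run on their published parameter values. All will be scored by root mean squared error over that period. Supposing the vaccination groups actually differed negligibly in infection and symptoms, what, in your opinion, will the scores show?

Let's follow the virus through our model. It enters a host, incubates, sheds for several days and perhaps gets detected. If vaccination makes negligible difference, it experiences essentially the same thing in all four groups, so they behave as one population. What does change is its chance of being counted: Ontario restricted PCR eligibility just before our window, while Omicron was spreading.

Now we ask which model gets to learn about that. Ours has twenty-five parameters tuned to the very cases we score it on. Five ascertainment rates can rescale the curve phase by phase, and twenty asymptomatic fractions add further adjustment, even when the groups are biologically identical. The comparators keep values from other settings, so they can miss both the height and timing of the January decline and the spring wave. That handicap is probably large, and needs no vaccine effect at all.

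Could our priors or sampler determine the ranking instead? The priors would have to be tight and wrong enough to make our fit worse than models never fitted to these data. With 150 daily observations and converged chains, that is unlikely, although priors could create apparent group differences in the poorly identified fractions.

So we should expect the stratified model to have the lowest RMSE, probably by a wide margin, and that would reflect calibration without demonstrating any value in vaccination structure. To test the structure, we should collapse our model to one group, calibrate it with the same phases and procedure, refit the comparators, and score held-out weeks. Under our supposition, the stratified and collapsed versions should then roughly tie.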